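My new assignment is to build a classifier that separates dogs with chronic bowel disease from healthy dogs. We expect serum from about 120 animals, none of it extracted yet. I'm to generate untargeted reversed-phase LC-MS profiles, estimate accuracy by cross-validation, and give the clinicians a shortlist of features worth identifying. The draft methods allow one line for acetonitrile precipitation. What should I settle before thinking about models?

The shortlist will depend on the extraction, so that comes first. Acetonitrile alone would give me slightly more features, but noisier ones for the model to learn from. Bringing serum to 1% formic acid beforehand improves reproducibility, mostly in positive mode, and can improve cross-validated classification. It also largely changes which features separate the groups, so I can't switch halfway and expect the same candidates.

For each 50 µL of serum, I'll mix in 5.6 µL of 10% aqueous formic acid, holding the contact time constant across tubes. Next come four volumes of cold acetonitrile, a vortex, 30 minutes of chilling and a 15-minute spin at 16,000 × g and 4 °C. The supernatants will be injected in random order.

If sick dogs got one extraction and healthy dogs the other, the classifier could learn my bench work and still score well in cross-validation. I'm therefore specifying acid before acetonitrile for every serum, blank and pooled control, including any dogs recruited later for validation.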